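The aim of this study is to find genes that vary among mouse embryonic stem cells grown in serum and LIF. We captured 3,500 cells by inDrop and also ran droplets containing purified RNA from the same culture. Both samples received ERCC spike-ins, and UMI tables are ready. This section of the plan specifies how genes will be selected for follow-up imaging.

**Baseline.** Technical variance will be calculated from Poisson sampling, with all ERCCs excluded. When droplets share one RNA solution, endogenous genes show little beyond sampling noise and depth differences, whereas spike-ins may scatter much more. An ERCC curve could therefore reject real candidates. A curve through the stem cells' genes would count their heterogeneity as noise.

**Calculation.** Let N_i be the endogenous total and k_i the gene's count in each of n cells. Its pooled fraction is M = Σk_i/ΣN_i, and its weighted variance is V = ΣN_i(k_i/N_i − M)²/(n − 1). Sampling alone gives V/M near 1.

**Selection.** We will compare observed ratios against many draws from Poisson(N_i × M), hold the false discovery rate at 5%, and image the largest effects. Abundant candidates should also exceed 1 + 0.01μ, where μ is their mean count.

**Validation.** Findings elsewhere are mixed, so we will first check that endogenous genes in our purified RNA lie near V = M. High ERCC ratios alone will not change the baseline.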